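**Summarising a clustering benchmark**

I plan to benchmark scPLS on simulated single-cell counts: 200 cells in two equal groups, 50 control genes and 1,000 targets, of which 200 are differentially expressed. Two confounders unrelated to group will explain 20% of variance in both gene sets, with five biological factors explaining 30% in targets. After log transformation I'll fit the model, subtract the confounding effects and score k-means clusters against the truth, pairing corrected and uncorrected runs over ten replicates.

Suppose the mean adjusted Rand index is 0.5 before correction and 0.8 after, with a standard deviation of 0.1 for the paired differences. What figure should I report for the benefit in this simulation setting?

The natural summary is the mean paired difference, provided that correction is the only systematic difference between the two arms. Each pair shares its cells, counts, true labels and log transformation. With the same genes and k-means settings in both arms, the remaining difference is subtraction of the fitted confounding effects. The five biological factors stay in both versions. Their influence need not cancel exactly, because clustering responds nonlinearly to competing sources of variance, but how much correction helps in their presence is precisely what the benchmark measures.

One possible concern is that subtraction also removes some group signal. The confounders are generated independently of group, so with 200 cells their chance correlation with the labels is roughly 0.07, or about 0.5% shared variance per confounder. The control genes also help to anchor the fitted factors to the unwanted variation. Any signal lost through imperfect fitting is already charged against the corrected score, and the true labels enter only at scoring, so they cannot steer the fit towards a flattering result.

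The other question is whether ten replicates can distinguish the gain from variation in simulated data and k-means starts. A standard deviation of 0.1 for the paired differences gives a standard error of 0.1/√10, or about 0.032. With nine degrees of freedom, the 95% margin is 2.26 × 0.032, or about 0.07, which is small beside the observed gain.

The figure to report is a mean increase of 0.30 in adjusted Rand index, from 0.50 to 0.80, with a 95% confidence interval of about 0.23 to 0.37 across ten paired replicates in this simulation setting. The absolute difference is the clearest expression of the benefit, since the index is a chance-adjusted measure of agreement and does not give the percentage of cells correctly classified.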